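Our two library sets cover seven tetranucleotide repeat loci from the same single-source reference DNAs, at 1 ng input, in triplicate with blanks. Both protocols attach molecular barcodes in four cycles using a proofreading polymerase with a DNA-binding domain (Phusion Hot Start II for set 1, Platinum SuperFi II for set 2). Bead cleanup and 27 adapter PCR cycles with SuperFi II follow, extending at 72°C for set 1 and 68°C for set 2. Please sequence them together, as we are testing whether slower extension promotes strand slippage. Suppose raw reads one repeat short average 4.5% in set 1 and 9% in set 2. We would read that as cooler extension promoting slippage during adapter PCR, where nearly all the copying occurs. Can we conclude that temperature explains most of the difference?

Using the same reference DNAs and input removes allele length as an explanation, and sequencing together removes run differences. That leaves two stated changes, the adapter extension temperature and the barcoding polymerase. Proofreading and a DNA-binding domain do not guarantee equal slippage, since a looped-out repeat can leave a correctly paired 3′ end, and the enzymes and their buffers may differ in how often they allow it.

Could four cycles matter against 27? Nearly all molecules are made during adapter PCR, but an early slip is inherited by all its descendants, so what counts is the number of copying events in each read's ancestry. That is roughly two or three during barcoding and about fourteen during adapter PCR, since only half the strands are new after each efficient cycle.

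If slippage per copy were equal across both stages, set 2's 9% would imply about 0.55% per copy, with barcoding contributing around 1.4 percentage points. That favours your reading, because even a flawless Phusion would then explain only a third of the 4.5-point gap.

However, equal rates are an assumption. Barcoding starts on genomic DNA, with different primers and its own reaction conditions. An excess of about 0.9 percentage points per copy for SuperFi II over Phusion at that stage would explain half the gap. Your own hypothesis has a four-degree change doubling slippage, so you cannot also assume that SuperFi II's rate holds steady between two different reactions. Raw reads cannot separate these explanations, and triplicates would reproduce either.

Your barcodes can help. They will remove much of the stutter by consensus, but assigning it to a stage is harder. A strand tagged early is copied again in the remaining barcoding cycles, so a slip there can leave a minority of short reads in a correct family, just as an adapter slip does. A gap within families would therefore still leave both explanations open.

How far these enzymes actually differ cannot be inferred from their specifications or from counting copies. There is limited experimental evidence that barcoding with SuperFi II can give about twice the stutter of Phusion Hot Start II, both before and after consensus, with the adapter PCR unchanged. The cause is unexplained and the size varies, but it could cover your entire rise from 4.5% to 9%.

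So you could not conclude that temperature explains most of the difference. Barcode the reference DNAs with Phusion alone, split each cleaned product between adapter PCRs extending at 68°C and 72°C, and sequence those together. That pair measures the temperature effect directly. Include your existing set 2 in the run, since comparing it with the new 68°C libraries will show what the barcoding enzyme contributed.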